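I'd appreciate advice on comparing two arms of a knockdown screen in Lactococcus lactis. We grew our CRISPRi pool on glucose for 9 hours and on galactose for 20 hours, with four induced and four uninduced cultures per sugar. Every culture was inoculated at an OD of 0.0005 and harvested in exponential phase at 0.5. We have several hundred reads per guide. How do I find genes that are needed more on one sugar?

Comparisons like this need special care when the arms pass through different numbers of generations. Log2 fold changes may not grow in proportion to generations, so dividing by them can manufacture condition-specific hits. Your incubation times differ, but every culture expanded a thousandfold, which is about ten doublings. The arms are already matched, and a standard interaction analysis is appropriate.

1. Assemble the raw counts for all sixteen samples. Remove guides that are poorly covered in the uninduced cultures, keeping those that are scarce only after induction.
2. Check that replicates cluster together, and investigate any that do not.
3. Label each sample by sugar and by induction status, with glucose and uninduced as the reference levels.
4. Run DESeq2 on those counts with ~ sugar * induction. If the library includes plenty of nontargeting guides, use them to estimate size factors.
5. Test the interaction coefficient, which is the induction log2 fold change on galactose minus that on glucose. Setting lfcThreshold=1 and requiring adjusted P below 0.05 asks for more than a twofold difference in depletion. Negative values mean that the knockdown costs more on galactose.
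6. Plot the two sugars' fold changes against each other as routine quality control. Most guides should lie near the diagonal, and ribosomal genes should seldom be hits. Mark guides with almost no induced reads on both sugars as unresolved.
7. Favor genes supported by several guides, then grow the key knockdowns individually on each sugar to measure their growth rates.

Do not divide by hours, since that would make a knockdown with the same proportional growth defect look about twice as harmful on glucose. There is also no generation gap for a curve-based adjustment to repair, and applying one could remove a real, broad difference between the sugars.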